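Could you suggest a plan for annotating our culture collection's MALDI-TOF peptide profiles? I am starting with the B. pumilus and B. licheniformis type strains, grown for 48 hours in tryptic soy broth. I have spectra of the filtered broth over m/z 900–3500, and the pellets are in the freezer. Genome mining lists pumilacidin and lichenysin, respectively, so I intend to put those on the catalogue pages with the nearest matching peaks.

Hold those labels, because both type strains can lack these lipopeptides despite carrying the clusters. Catalogue only what each strain's spectra and fragmentation support.

Regrow them beside confirmed producers, using several media and harvest times. Extract the cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, since little pumilacidin reaches the broth. Filtrates commonly show bacillibactin, so start scanning at 800 to catch its 883.4 ion as well as its adducts.

Should both fractions remain negative throughout, with working controls and identity confirmed by protein fingerprinting, list the lipopeptide as undetected under your conditions.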